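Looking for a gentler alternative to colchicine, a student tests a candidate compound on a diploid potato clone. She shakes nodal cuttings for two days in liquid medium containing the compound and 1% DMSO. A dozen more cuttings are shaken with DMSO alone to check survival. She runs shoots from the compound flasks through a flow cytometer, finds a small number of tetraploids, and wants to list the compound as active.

The DMSO-only cuttings were scored for survival, but their ploidy was never measured.

Question 1. Why does that matter if the clone was diploid?

Answer. Shaking in liquid with solvent can give tetraploid and mixoploid axillary shoots without any antimitotic. An inactive compound could therefore look weakly active. This has little documentation, and only drug-free cuttings can show whether her potato does it.

Question 2. Would twelve diploid control shoots settle the matter?

Answer. No. With no polyploids among n shoots, the 95% upper limit is roughly 3/n, or about a quarter here. Excluding a 5% background takes around 60 shoots, all diploid.

Question 3. How should she establish activity?

Answer. She should run several concentrations beside an equally sized DMSO-only group, with identical shaking, timing and subculture, and measure one shoot per survivor throughout. She should then subtract the control's tetraploid proportion from each treated proportion, attach confidence intervals and apply Fisher's exact test. A clear excess supports activity, especially if it rises with dose. Until then, the compound's contribution is unknown.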